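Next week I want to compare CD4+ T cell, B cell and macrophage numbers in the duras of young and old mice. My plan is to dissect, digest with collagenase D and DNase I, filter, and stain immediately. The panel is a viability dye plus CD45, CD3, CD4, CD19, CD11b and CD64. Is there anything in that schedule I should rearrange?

The scheduling issue I remember with mouse dura concerns intracellular cytokine assays, where the cells spend hours in PMA and ionomycin. There, immune viability is substantially better when the tissue is stimulated whole and digested later than when it is stimulated as a suspension. For that kind of assay I would compare the two orders by live cell numbers and cytokine signal before committing a cohort.

Looking down my panel, every antibody recognizes a surface marker, and none needs stimulation. The cells go from the filter to the staining tube, so there is nothing to reorder. Culturing the tissue first would add hours for no benefit, and PMA can lower surface CD4, which I need for gating.

My effort belongs in dissecting consistently, giving both age groups the same digestion time, and adding counting beads so that I can report numbers per dura. I'll process young and old mice together, send the tissue straight into the enzymes, and stain as planned.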